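Dear Felix,

The big lump in a pheochromocytoma culture looks like a prize organoid, but it is a contracted cluster of cells. This adrenal tumour forms its organoids outside the gel dome, so collecting the dome yields something impressive while missing what was wanted.

Sampling seawater has a related hazard. A fibrous prefilter meant to stop large plankton also removes many tiny cells, probably within its depth. In both cases the collection method, unnoticed, changes what the sample represents.

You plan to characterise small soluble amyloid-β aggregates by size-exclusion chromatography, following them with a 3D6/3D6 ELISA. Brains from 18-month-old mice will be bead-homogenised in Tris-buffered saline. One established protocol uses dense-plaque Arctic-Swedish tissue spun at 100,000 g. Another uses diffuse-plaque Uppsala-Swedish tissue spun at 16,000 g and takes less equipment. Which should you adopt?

Each protocol keeps a different slice of its starting material, so a bigger harvest needn't contain more of your target. The spin is your prefilter, and its label tells you little about what passes. The gentler one probably lets through diffuse plaque broken up by the beads. That is your impressive lump: a strong signal that you could mistake for abundant small oligomers. Unlike the seawater sampler, you need a stricter cut.

Adopt the first protocol. Uppsala-Swedish brain outscores Arctic-Swedish at 16,000 g despite containing less Aβ, but the order reverses at 100,000 g, so compactness and force have to be chosen together. Homogenise at 1:5, clear at 16,000 g, and then spin at 100,000 g. Assay dilutions before and after the second spin, and calculate your column load from what remains.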